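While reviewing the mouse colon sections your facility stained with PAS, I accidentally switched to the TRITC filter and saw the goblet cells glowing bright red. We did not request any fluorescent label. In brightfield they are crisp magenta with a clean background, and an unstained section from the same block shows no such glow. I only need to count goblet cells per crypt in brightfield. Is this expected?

Yes, this is expected, and nothing is wrong with your slides. The magenta product formed when Schiff reagent reacts with oxidized carbohydrates is itself fluorescent, absorbing green light and emitting red, which suits a TRITC filter well. Goblet cells glow brightly because they are packed with PAS-positive mucin. Your dark unstained section fits with the glow coming from the stain.

Go ahead and count in brightfield, with no extra controls or restaining. A brief look under fluorescence will not have affected the counts.

Choose crypts cut lengthwise and visible from base to opening, aiming for about 20 to 30 per mouse from the same region of colon, ideally blinded to group. Decide beforehand how to score merged or faint cells, and record crypt length too if your treatment might change it, since longer crypts can hold more goblet cells. Average the counts for each mouse before comparing groups.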